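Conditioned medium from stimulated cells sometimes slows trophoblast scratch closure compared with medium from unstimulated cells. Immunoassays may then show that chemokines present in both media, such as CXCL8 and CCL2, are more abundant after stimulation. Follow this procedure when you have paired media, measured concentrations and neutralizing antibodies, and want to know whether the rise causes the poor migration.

1. Titrate antibodies in the scratch assay in steps no larger than twofold. One saturating dose may strip away signal that migration requires, falsely clearing the chemokine.
2. Test them individually and combined, as combinations may need less.
3. Repeat every dose in control medium, with matched isotypes in both media. Antibody-specific slowing there warns of overshooting.
4. Select the smallest dose that spares controls and brings treated closure near that of isotype-treated control medium.
5. Add graded chemokines to control medium to test the explanation, which remains largely inferred.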